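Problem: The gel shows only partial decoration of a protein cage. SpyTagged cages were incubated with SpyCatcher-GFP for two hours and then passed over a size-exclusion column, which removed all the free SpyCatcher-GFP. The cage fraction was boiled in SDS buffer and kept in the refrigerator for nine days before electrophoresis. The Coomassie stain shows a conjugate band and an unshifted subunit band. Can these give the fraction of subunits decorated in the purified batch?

A boiled sample can gain conjugate only if it still holds both unreacted partners. When it does, coupling can apparently continue during storage, so the gel should be run at once. Here the column removed the free SpyCatcher before boiling, leaving the remaining tags with nothing to react with. Read the gel as usual. Divide each background-subtracted band intensity by that species' molecular mass, then divide the conjugate's value by the sum of both values. The result estimates the decorated fraction, and the nine-day wait is no reason to repeat the experiment.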